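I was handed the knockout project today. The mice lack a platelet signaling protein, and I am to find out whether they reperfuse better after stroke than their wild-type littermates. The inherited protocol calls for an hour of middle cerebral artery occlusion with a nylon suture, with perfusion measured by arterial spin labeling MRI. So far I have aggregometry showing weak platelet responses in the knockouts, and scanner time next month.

What would make these genotypes differ? Platelets would have to be restricting flow after the suture comes out. With uncoated nylon, though, wild types may regain four-fifths or more of their perfusion simply because I removed the obstruction. I could wrongly conclude that the protein is irrelevant, however good the images are.

I need a platelet stimulus on the suture, so I will coat it with the fibrillar collagen we use for aggregometry. Gelatin may not do the same job. Heat-blunting and disinfection must come first to spare the protein. Then I will dip repeatedly at 1 mg/ml and air-dry until each suture carries about 5 µg. There is no established dip count, so I will divide a batch's dry weight gain by the number of sutures.

I am hoping for wild-type perfusion around a third of normal. Support for that is slim, so my first scans will compare coated and uncoated sutures of matching diameter in wild types. Once I see a persistent deficit, I can commit the knockouts.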